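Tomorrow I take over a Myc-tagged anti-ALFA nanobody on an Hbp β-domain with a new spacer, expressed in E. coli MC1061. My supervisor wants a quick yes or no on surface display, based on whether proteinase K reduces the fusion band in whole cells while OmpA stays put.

A steady OmpA band won't settle this. In these cells, nanobody fusions can be expressed with OmpA surviving digestion while almost half of periplasmic SurA disappears, and a fusion can decline equally without any surface signal. I need SurA as my yardstick. I'll split one induced culture into buffer and protease tubes, stop with PMSF, and blot all three proteins from that pair. Then I'll label unpermeabilized cells with anti-Myc. My answer is yes only if the fusion loses a clearly larger share than SurA and the cells light up.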